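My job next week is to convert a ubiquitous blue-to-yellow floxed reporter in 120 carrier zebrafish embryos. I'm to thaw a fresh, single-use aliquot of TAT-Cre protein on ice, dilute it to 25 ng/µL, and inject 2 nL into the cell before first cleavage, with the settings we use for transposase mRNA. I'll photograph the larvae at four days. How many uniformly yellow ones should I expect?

The obvious fear is an enzyme spoiled by repeated freezing and thawing, but a single-use aliquot takes care of that.

What bothers me is that the quantity comes from a reagent that keeps generating its active product after delivery. With RNA, the embryo does most of the manufacturing. With purified protein, what leaves the needle is the entire supply, so matching the masses needn't come close to matching the activities.

Two nanolitres at 25 ng/µL is 50 pg. TAT-Cre gives no visible switching at that level, probably because nothing renews it. My answer is therefore none. I'd have dishes of thriving blue larvae, and could waste weeks questioning the loxP sites.

I couldn't have reasoned out the size of the gap, but the working dose is known to be about 1 ng, twenty times what is planned. At 2 nL that means loading 0.5 µg/µL, the equivalent of 1 µg/µL at 1 nL. I shouldn't compromise out of caution, because 0.5 ng fully converts only about a fifth of healthy larvae. Health at 1 ng is like that of controls, and it is at 10 ng that about half are lost.

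With the corrected dose I expect close to 80 healthy, fully converted larvae. I'll score them beside uninjected and mock-injected siblings, requiring even yellow and no blue. If they are healthy but mostly patchy, I'll double the dose.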